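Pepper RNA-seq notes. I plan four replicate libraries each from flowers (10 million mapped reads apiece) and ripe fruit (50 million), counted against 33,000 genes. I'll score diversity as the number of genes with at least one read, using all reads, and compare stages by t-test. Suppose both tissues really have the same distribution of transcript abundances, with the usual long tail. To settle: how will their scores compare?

Your score depends on the chance that each gene is sampled at least once, so the main concern is the fivefold difference in depth. A gene that makes up a fraction p of the reads is detected among N reads with a probability of about 1 − exp(−Np). Abundant genes will appear in every library, but rare ones will not. A gene at 0.1 reads per million is detected about 63% of the time at 10 million reads and over 99% of the time at 50 million. At 0.02 reads per million, the figures are about 18% and 63%.

This would be negligible only if nearly every expressed gene were already detected at 10 million reads. An average of about 300 reads per gene sounds ample, but highly expressed genes take most of those reads, and a long tail leaves thousands near the detection limit. If 4,000 genes lay in the range above, they alone would give a gap of roughly 1,600. The exact figure depends on your tail, but one to a few thousand genes is a reasonable rough expectation.

Replication will not remove this, because every fruit library has the same advantage. Scores at a fixed depth should cluster fairly tightly, so the t-test will probably declare the gap significant. Converting to counts per million will not help either, since zeros remain zeros.

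Fruit will therefore score consistently higher than flowers, even though their true diversity is identical. Randomly subsample every library without replacement to the same depth, about 10 million mapped reads or the size of your smallest library, and then count detected genes. You can average several draws per library, keeping four values per stage for the test. Under your assumption, the systematic difference should then disappear, and the two tissues' rarefaction curves should overlap across their shared range.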